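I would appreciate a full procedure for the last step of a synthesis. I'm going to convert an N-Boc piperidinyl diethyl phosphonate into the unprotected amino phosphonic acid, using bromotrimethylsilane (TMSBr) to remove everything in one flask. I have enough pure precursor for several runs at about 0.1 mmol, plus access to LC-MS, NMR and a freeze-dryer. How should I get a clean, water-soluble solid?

The most important change is to add 3-mercaptopropyl silica and triethylamine ahead of the TMSBr. With TMSBr alone, expect unwanted N-alkylation, probably by the ethyl bromide that ester cleavage releases. This advice comes from practical experience, and the amount of by-product has not been established.

1. Weigh out 0.1 mmol of substrate and keep the rest in reserve. Even with the additives, yields vary and can drop to about a fifth.
2. Add 3.5 equivalents of 3-mercaptopropyl silica, which is about 290 mg at a loading of 1.2 mmol/g. Dry the solids together under high vacuum for at least 30 minutes.
3. Add dry acetonitrile until the slurry stirs freely, followed by 6.0 equivalents of triethylamine. This puts the base in excess over the TMSBr. Stir for 5 minutes at room temperature.
4. Cool to 0 °C and add 5.0 equivalents of TMSBr in acetonitrile dropwise.
5. Stir at room temperature for 12–48 hours, following quenched samples until neither the esters nor the Boc group remain.
6. Choose a workup that suits the product. One to try is to filter off the silica, evaporate, hydrolyze the silyl esters in aqueous methanol and desalt by reversed-phase chromatography.
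7. Look for an LC-MS peak 28 mass units above the target. It could be either the monoethyl ester or the N-ethyl product, so assign it by proton NMR. Use desalted material, since triethylammonium salts contribute N-ethyl signals of their own. If the ethyl is on oxygen, increase the time or the TMSBr. If it is on nitrogen, try more thiol silica in the next run.
8. Improve water solubility by forming the hydrochloride with 0.1 M aqueous HCl, then freeze-dry.

If you would like to know whether your compound can do without the additives, first deprotect a few milligrams with and without them, quench and compare by LC-MS. Omit them if the plain reaction has no +28 peak. Otherwise, or if you skip that test, use both.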